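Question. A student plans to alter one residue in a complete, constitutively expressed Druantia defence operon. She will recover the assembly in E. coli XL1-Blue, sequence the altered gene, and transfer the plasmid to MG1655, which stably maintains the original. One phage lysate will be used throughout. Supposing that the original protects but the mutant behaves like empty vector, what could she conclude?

Model answer. An unsuitable phage stock is the obvious worry, but the original operon protects against the same lysate.

The weakness is that the new construct must multiply in a different host, after which only part of it is checked. If its activity is a handicap there, descendants that shed the handicap will be overrepresented. Something similar happens when an adaptive mutation is removed from bacteria to test its importance: compensating mutants probably spread in the starter culture, and the mutation looks unnecessary.

XL1-Blue is her starter culture, and the escape would be a lesion elsewhere in the operon. Here the error runs the other way, making a dispensable residue look essential. She can conclude only that this plasmid fails to protect.

Host intolerance is unproven for Druantia, but it probably explains why one BREX operon yields broken clones in DH10B and correct ones when put directly into its assay strain, ER2683. She should transform mutant and wild-type assemblies straight into MG1655, and sequence whole plasmids from several colonies. Different lesions in both constructs would call for another host. She can blame the residue if an otherwise intact mutant fails in at least three biological replicates.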